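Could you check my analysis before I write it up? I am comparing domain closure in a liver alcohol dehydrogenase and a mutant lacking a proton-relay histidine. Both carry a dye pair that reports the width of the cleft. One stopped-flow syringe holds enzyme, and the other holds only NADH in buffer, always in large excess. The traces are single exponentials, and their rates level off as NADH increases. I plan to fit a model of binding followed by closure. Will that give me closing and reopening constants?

Yes, go ahead. Relay mutants can mislead when a trapping ligand captures the closed enzyme, because slow deprotonation after that ligand binds can set the plateau. Chemically different traps must then be compared. Your mixture contains only enzyme and NADH, so there is no trap chemistry to mistake for closure.

For rapid binding, fit k_obs = k_open + k_close[NADH]/(K_d + [NADH]), where K_d describes the initial open complex. The intercept gives reopening, and the plateau gives the sum of closing and reopening. Treat both proteins identically and report the uncertainties.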